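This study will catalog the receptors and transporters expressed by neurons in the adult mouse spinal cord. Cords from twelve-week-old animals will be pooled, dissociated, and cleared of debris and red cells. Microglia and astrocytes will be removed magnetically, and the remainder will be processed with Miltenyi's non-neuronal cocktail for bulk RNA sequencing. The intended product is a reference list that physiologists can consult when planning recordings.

**Rationale.** Assigning every detected transcript to neurons would be unsafe, because negative selection also recovers insufficiently labeled cells. Endothelial transporters or oligodendrocyte receptors could therefore enter the catalog. In brain, the cocktail can achieve at least 90% purity, but performance is inconsistent across laboratories. A pilot will establish how it behaves in our cord preparations, with the amounts below treated as starting points.

**Pilot separation.** The buffer will be ice-cold DPBS containing calcium, magnesium and 0.5% BSA. ACSA-2-negative cells will be pelleted (300 × g, 10 minutes, 4°C) and taken up in 80 µL. They will receive 20 µL of cocktail for 5 minutes and then, unwashed, 20 µL of anti-biotin MicroBeads for 12 minutes, both at 2–8°C. The suspension will be made up to 500 µL and applied to a rinsed LS column in the magnet. The effluent will be combined with two 1 mL washes.

**Identity checks.** RT-qPCR will compare neuronal markers (Map2, Tubb3) with those of endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), other glia (Aif1, Gfap) and pericytes (Kcnj8, Rgs5).

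**Decision rules.** Persistent endothelium will prompt the addition of 10 µL of CD31 MicroBeads together with the anti-biotin beads. Persistent oligodendrocytes will prompt a trial of anti-O4 depletion before cocktail labeling. Neither addition targets pericytes.

**Verification.** Because support for CD31 beads is anecdotal, one suspension will be divided and processed with and without them. The endpoint will be Ct(Cldn5) − Ct(Map2), in which each added cycle indicates an approximately twofold reduction in relative endothelial signal. Any further titration will be weighed against neuronal recovery.

**Libraries.** Cell and RNA yields will be measured, since recovery can vary more than tenfold. If any pool supplies less than about 100 ng, all pools will receive the same low-input preparation.

**Interpretation.** Undetected rare transcripts will not be declared absent. If representative subtype coverage becomes necessary, sorted nuclei will be considered.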